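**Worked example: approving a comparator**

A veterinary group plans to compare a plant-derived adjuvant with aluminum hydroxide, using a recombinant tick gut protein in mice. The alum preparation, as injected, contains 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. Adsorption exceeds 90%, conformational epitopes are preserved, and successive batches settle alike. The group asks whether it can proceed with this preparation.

It can. High adsorption is a misleading reassurance when it has been obtained in a nearly salt-free buffer, such as dilute Tris with sugar alone. Aluminum hydroxide may then hold the antigen well but elicit little antibody, making any competitor look better than it is.

That condition is absent here. Ionic strength is ½Σcz², where c is the concentration of each ion and z is its charge. Sodium chloride contributes 140 mM and Tris adds a few more, so the total is close to physiological. Because these figures describe the injected material, dilution by the gel stock has already been counted. There is no reason to reformulate or to spend animals on a salt comparison.

The group should carry out the experiment in the ordinary way. It should keep its mixing and holding times, fix the aluminum dose, and test about three antigen doses over a hundredfold range. A protein-only group will show what alum contributes. Sera should be compared after every immunization, since the gap between adjuvants can change with boosting.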